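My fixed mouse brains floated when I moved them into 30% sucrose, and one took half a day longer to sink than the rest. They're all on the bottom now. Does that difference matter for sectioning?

No, it doesn't matter. Brains normally float in 30% sucrose and sink over one to three days, and half a day's spread is expected from small differences in size, fixation or trapped air. Once they're on the bottom, they're ready to freeze.

Blot off the surface sucrose so that the OCT grips the tissue, embed, and freeze on powdered dry ice or in isopentane chilled with dry ice. Store the blocks well wrapped at -80 °C, and give them 30 to 60 minutes in the cryostat at about -20 °C before cutting. If you can't freeze them today, a few more days in sucrose at 4 °C is fine.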